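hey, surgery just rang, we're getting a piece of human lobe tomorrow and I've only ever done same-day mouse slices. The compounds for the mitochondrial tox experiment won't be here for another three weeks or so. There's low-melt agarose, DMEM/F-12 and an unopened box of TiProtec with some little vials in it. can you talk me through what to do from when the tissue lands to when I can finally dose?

Slice it tomorrow and refrigerate the slices in TiProtec without its iron chelators, deferoxamine and LK 614 (probably those vials, so check the labels). Beyond two weeks they can depress metabolism, even in slices that stain as live.

Keep the tissue cold until filling, and work in a class II cabinet. Fill through a bronchus with 2 to 3% agarose in DMEM/F-12 at 38°C, clamping leaks, or inject at multiple sites if there's no airway. Chill for 30 minutes, cut at 400 to 500 µm and wash. Culture overnight, then store at 4°C in sealed batches with antibiotics and amphotericin.

Before dosing, wash into DMEM/F-12 and recover overnight at 37°C. Three weeks may still weaken mitochondria, so compare ATP and an FCCP response fresh and weekly after recovery. Include spares stored with chelators, as their effect after washout is uncertain. Slowly freeze some spares in 10% DMSO tomorrow in case of delays, and confirm hits on fresh tissue.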